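A protein that bursts no more red blood cells than buffer does is easily declared harmless. Yet buffer alone can damage washed cells, while protein probably protects them, so real activity can vanish in the subtraction. Any blank with a background that the samples lack will hide effects in this way.

**Worked case**

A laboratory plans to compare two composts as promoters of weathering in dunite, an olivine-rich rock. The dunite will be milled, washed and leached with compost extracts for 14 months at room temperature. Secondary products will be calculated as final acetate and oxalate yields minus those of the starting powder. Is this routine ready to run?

The starting powder stands where the buffer stood. Milling probably creates easily dissolved material that leaching then removes, so the calculation risks understating both composts' products.

Crushed silicates, notably basalt, can yield more when fresh than after 20 months of weathering, even if thoroughly washed. The difference can thus be negative and is no measure of secondary phases. Dunite needs checking: declining yields in water-leached portions would indicate a shifting baseline.

Before starting, add replicated columns leached with water for the same 14 months. Compare each compost against these for a relative effect, and present initial and final values simply as acetate-extractable and oxalate-extractable pools.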